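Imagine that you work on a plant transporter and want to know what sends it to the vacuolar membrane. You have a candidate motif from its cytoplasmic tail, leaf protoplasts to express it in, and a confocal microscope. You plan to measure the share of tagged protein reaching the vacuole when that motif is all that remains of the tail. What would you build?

Most people cut at the last helix and attach the motif. But that can discard the neighboring basic residue. In wild-type mouse rods, this loss traps tailless rhodopsin in the endoplasmic reticulum even with a good motif. Whether plant transporters behave likewise is unsettled, so regard it as a possible confound. Build four proteins: the bare cut, the cut with motif, a short native stub retaining the basic residue, and that residue with motif. Then decide about your motif by comparing vacuolar delivery between those last two.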